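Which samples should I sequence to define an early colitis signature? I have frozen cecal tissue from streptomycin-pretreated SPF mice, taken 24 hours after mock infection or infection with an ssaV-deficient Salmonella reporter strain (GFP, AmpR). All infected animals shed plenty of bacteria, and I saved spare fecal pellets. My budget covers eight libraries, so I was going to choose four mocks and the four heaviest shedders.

Run a lipocalin-2 ELISA on those pellets before buying libraries. Heavy shedding does not establish colitis. Your mutant lacks a working SPI-2 system, and streptomycin-pretreated mice can carry it at high density while remaining barely inflamed on day one, despite functional SPI-1. You could end up labeling a colonization signature as a colitis signature.

If the values fall below about 200 ng/g, suspect the pretreatment and collect new tissue. Check that the reporter strain is still ampicillin-resistant, then replace streptomycin with a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Give the usual 5 × 10^7 CFU orally 24 hours later. The community left by ampicillin supports early inflammation more reliably.

Try this in a few mice with your actual reporter, since plasmids can affect virulence and the supporting evidence comes from one institution. Look for low lipocalin-2 before infection, values well above threshold at harvest, and inflamed cecal sections. Make fresh ampicillin-treated mocks too, because reusing the old ones would confound infection with antibiotic choice.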